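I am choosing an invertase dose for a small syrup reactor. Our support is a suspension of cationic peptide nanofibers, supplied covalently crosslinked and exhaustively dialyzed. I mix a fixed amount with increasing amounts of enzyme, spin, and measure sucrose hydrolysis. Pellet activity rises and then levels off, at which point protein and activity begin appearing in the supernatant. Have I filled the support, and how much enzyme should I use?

Yes, this looks like ordinary saturation. Low activity on peptide supports can mislead when the enzyme meets unassembled peptide, which may inhibit it even though finished fibers do not. Your fibers are crosslinked and dialyzed, so free monomer has already been removed and the structure is locked together. You need no extra assembly or cleanup stage.

Plot total pellet activity against enzyme added, and repeat a few doses around the bend. Choose the lowest dose that comes close to the plateau, since further enzyme mostly ends up in the liquid.

At that dose, subtract supernatant protein from input protein to find the bound mass. Divide pellet activity by the total activity of an equal dose of free invertase, held under the same conditions, to obtain recovery. For active loading, divide pellet activity by both the free enzyme's specific activity and the mass of fibers.

Finally, wash the loaded support in your process buffer and assay it again. Size the reactor from the activity that remains, and add more support if you need more throughput.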